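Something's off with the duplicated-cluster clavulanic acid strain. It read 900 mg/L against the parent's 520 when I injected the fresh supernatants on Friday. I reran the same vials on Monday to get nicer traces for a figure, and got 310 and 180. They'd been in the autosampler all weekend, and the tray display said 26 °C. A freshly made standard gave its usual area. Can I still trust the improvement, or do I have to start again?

You can still trust Friday's comparison. Both samples lost about 65%, and the ratio stayed at 1.7. Clavulanic acid degrades readily in broth at 26 °C, and the normal fresh standard argues against an instrument fault. Keep Friday's numbers and discard Monday's titers.

For the figure:

1. Use Friday's traces, or grow fresh cultures. If you had only one flask per strain, confirm in triplicate, ideally with independent clones and biomass measurements.
2. Chill samples immediately, spin cold and inject within a few hours from a 4 °C tray, alternating strains.
3. Reinject the first sample at the end to check for decay.
4. Freeze single-use aliquots at −80 °C for reruns.

If the tray won't cool, keep vials on ice and load each just before injection.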